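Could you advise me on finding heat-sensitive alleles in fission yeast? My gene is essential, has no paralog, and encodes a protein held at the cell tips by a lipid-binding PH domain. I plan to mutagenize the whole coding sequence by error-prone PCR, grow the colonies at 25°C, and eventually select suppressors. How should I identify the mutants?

A backup gene masking the defects is the usual concern, but yours has no paralog. I would think harder about using heat as the test, because it acts on the whole cell as well as your protein. A stronger stress can provoke responses that make up for the damage, so the hottest plate need not be the strictest. If warming changes your protein's membrane in a helpful way, useful mutants will look healthy and be thrown out.

This happens with budding yeast BOI1 when BOI2 is absent. Several full-length mutants fail at 35°C but grow at 37°C, possibly because extra PI(4,5)P2 supports their weakened PH domains. Whether fission yeast does likewise is unknown.

To find out, replicate onto 32°C and 34°C as well as the customary 36°C, with measured shelf temperatures. Keep anything that grows at 25°C and fails on any warmer plate. Include plasmid-borne copies if practical, since the BOI1 alleles emerge on centromeric plasmids and not through integration. Then spot dilutions beside the parent across the range, and select suppressors wherever each allele fails most cleanly.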